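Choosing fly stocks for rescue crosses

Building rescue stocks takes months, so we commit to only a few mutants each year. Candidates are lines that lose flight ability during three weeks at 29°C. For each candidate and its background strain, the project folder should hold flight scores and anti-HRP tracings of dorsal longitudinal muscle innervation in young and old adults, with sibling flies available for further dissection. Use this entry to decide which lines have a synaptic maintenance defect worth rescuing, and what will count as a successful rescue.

1. Keep candidates with stable or enlarged arbors, because HRP-labeled membrane often persists or extends as synapses decline.
2. Stain siblings at both ages for HRP, Synapsin and dPak, since the two markers track decline more consistently than length.
3. Select boutons by HRP only, so that emptied ones are included, and compute each marker's positive percentage using young-control thresholds.
4. Advance lines whose percentages fall further than their background's, because controls also age.
5. Judge rescue by marker retention, and check flight separately. Restored length alone cannot show that synapses were preserved.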